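Washing bacteria with detergent and salt is meant to reveal which proteins are covalently bonded to the cell wall. Whatever resists, and emerges when the wall is digested, is called anchored. But the washes break only some attachments, so a tightly stuck protein can pass the same test.

Microscopists likewise assign proteins to caveolae, small membrane pits, by overlap in images. A protein on the rim of a neighbouring, clathrin-coated pit can overlap too, even at super-resolution, so the neighbour needs its own label. Both methods mistake closeness for membership.

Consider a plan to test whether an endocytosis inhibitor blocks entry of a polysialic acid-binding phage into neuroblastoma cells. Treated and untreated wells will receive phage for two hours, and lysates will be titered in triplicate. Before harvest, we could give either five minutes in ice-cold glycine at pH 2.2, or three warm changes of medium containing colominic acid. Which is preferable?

Here, too, whatever survives a wash is assigned to a compartment, and any stubborn material next door swells the count. Receptor-bound phage resembles the stuck wall protein, while the cell surface, like the neighbouring pit, needs its own measurement. Since blocking entry need not block binding, an effective inhibitor could appear weak.

Which treatment clears the surface is a matter of experience. Acid can leave this phage behind and harm the cells, and proteases give only partial inactivation. Choose colominic acid, which is soluble polysialic acid and competes for the phage. Use 1 mg/mL in fresh medium for three five-minute rounds at 37 °C, keeping the inhibitor in treated wells, and wash five times with PBS. For each condition, subtract the titer of identically handled unlysed cells, which should be a small fraction of the lysed value.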